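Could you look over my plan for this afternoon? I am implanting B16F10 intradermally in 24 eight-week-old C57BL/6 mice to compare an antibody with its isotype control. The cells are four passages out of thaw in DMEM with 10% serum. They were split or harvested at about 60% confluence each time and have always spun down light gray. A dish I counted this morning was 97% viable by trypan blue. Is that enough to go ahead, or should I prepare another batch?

A viability count tells you how many cells have intact membranes, and B16F10 can pass it while being poor at forming tumors. That happens when cultures reach 80–100% confluence, turn dendritic and give black pellets, and it calls for a new thaw. Yours have been handled at about 60% throughout and spin down light gray, so that concern does not apply. Take the count at face value and go ahead today.

Confirm at least 95% viability in the final suspension, hold it on ice, and use it within an hour. Shave the mice and leave out any with gray or black skin, which tends to leak. Give each animal 2 × 10^5 viable cells, and check that the bleb travels with the skin when you tug it.

Decide now to exclude tumors under 2 mm on day 4, when over 90% of the mice should have a larger one. Then randomize the remaining animals to antibody or isotype. Control tumors of roughly 5–15 mm on day 12 are an ordinary result.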